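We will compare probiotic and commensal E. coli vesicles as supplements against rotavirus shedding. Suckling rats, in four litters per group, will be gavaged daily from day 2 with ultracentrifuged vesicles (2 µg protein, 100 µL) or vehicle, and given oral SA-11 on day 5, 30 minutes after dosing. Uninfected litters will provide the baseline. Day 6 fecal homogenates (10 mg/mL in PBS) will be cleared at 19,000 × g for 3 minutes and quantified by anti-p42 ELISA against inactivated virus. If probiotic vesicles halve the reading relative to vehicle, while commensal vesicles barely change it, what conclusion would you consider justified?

The ELISA measures p42, the inner capsid protein VP6, so a lower reading against the standard curve indicates less viral antigen per unit of feces.

Might vesicles bind virus and hide it from the antibodies? A 2 µg dose would have to survive gut transit and fecal dilution, then conceal half of an abundant antigen produced by viral replication. Binding to the outside of virions would also leave free VP6 and incomplete particles available for detection. Furthermore, the same dose of commensal vesicles barely changes the reading, which argues against general vesicle interference. Masking is therefore an unlikely explanation.

Pups share a dam and exposure, so the analysis should treat the four litters per group as the replicates and compare the two vesicle groups directly.

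Provided the difference is consistent across litters, you can conclude that the probiotic vesicles reduce fecal rotavirus antigen shedding by roughly half one day after infection, while the commensal vesicles have little effect at the same protein dose.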